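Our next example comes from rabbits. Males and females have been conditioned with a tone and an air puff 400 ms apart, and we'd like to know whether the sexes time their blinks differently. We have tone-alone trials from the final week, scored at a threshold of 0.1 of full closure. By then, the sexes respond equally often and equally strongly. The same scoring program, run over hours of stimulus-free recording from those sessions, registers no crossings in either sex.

Can we take these latencies at face value? Think about what would stop us. Trouble comes when an animal's little spontaneous lid movements are big enough to be scored. If one group has learned less, those accidents fill more of its record, and its onsets and peaks drift toward the center of the scoring window. That's when you examine size against latency and control for amplitude trial by trial.

Now look at what the program finds when nothing is presented. It finds no crossings at all. These rabbits aren't supplying accidental responses, and neither sex is the weaker learner. So yes, we go ahead with the standard comparison.

Keep every scored trial with a quiet baseline, and search past 400 ms so that you catch late peaks. Then fit this for each of the two timing measures:

`latency ~ sex + factor(session) + (1|rabbit) + (1|rabbit:session)`

Those last two terms recognize that blinks from one rabbit, or from one sitting, are related. Give the sex difference with its confidence interval, and read it as an estimate of how the learned timing differs.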